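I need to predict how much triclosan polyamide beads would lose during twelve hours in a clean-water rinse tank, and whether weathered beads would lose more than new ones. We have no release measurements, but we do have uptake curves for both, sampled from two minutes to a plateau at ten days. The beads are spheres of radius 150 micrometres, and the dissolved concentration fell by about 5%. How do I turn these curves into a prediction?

Your prediction rests on the release constant k, so estimating it properly is most of the job. Uptake often starts with a surge while diffusion layers develop in the plastic. The familiar q = qe[1 − exp(−kt)] accommodates that surge by inflating k, up to roughly tenfold, with little visible misfit. You could overpredict the loss and pick the wrong bead as the faster releaser.

1. Confirm that your concentration lies in the linear isotherm range. You already have a plateau and depletion below 10%.

2. Delete (0,0) and fit each curve to q = qe − (qe − q0)exp(−kt), where qe is the plateau and the free intercept q0 represents the surge. Leaving the origin in would restore much of the bias.

3. Next fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrating numerically from q(0) = 0. Here r0 is the initial rate and τ is the surge's relaxation time. Keep all four parameters positive, start from step 2, and try several τ values with r0 ≈ q0/τ.

4. Compare errors, early residuals and stability across starts. Take step 3 if it consistently removes systematic misfit, or step 2 if the surge ended before your first sample. The familiar equation will do if q0 is negligible and the constants agree. If you cannot choose, carry the range forward.

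5. Compare k, τ, K = qe/Cw and ku = K·k separately, expressing uptake and water concentration Cw per unit mass. If internal diffusion limits uptake, check that the layer thickness δ = akτ/3 is well below the radius a, and compare D = δ²/τ with any independent diffusion coefficient.

6. Estimate the fraction lost as 1 − exp(−12k), with k per hour, assuming the water stays clean.

This model has had little independent validation, and release may have its own fast start, so rinse some loaded beads to check the prediction.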